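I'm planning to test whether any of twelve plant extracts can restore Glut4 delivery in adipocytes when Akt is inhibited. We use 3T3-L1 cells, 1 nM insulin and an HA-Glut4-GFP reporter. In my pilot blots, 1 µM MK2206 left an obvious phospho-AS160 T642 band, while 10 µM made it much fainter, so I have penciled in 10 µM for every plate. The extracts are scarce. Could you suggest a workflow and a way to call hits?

Settle the MK2206 dose before spending any extract. Your 1 µM cells may already have no translocation response, because a sizable T642 band can outlast it. Using ten times more could suppress trafficking through other targets and hide the very hits you want.

First, set up reporter-only cells and cells that also express Akt2-W80A, which resists MK2206. Aim for near-native levels of both proteins.

After two hours without serum, give vehicle or 0.01, 0.03, 0.1, 0.3, 1, 3 or 10 µM inhibitor for an hour. Add 1 nM insulin to half the wells at each dose for 30 minutes. Stain external HA without detergent, subtract background and obtain HA/GFP for about 50 cells per condition. Do this at least three times.

Compute (insulin plus inhibitor − inhibitor only) / (insulin plus vehicle − vehicle only). Your screening dose is the smallest that brings this below a limit chosen in advance, typically 0.05 to 0.10. I would expect about 1 µM. Your blots need only show that the drug reached Akt.

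Then test rescue at that dose. W80A cells should follow the uninhibited insulin dose-response curve, and should behave like controls when the drug is omitted. Proceed only with both full block and full rescue. Beyond 1 µM, the mutant's resistance is uncertain, so a failure could mean either mutant inhibition or off-target action.

Now screen each extract with and without insulin and inhibitor. Call a hit when it reproducibly lifts surface Glut4 above the matching inhibited control by more than assay noise. A hit does not yet prove an Akt bypass, since some Akt signaling may survive and an extract could weaken the drug's action.

Experience with the blot mismatch varies among labs, and these doses come from one mouse line, so check your pilot bands against the imaging. Retitrate if you alter the cells, insulin level or pre-incubation.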